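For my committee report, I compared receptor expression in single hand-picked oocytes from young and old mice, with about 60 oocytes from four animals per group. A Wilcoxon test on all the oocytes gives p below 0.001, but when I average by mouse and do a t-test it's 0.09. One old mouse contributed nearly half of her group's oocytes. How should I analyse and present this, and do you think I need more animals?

Treat the mouse as the experimental unit and report the result as suggestive but inconclusive. Oocytes from one animal are correlated, so the pooled Wilcoxon test overstates the evidence and gives that one old mouse too much weight.

For the report, I would do the following:

- Use Welch's t-test on the mouse means of log expression (or delta Ct), and give the fold change and 95% confidence interval alongside the p-value.
- Plot every oocyte, grouped by mouse, with the mouse means overlaid and both sample sizes stated.
- Show whether the effect size holds when each mouse is omitted in turn, keeping all eight in the main analysis.

A mixed model with age as a fixed effect and mouse as a random intercept is a good alternative if some mice gave very few oocytes. Use Kenward-Roger or Satterthwaite degrees of freedom, and expect a broadly similar answer.

If this claim matters to your thesis, you do need more animals. For 80% power, you need about nine per group for a difference of 1.5 between-mouse standard deviations, or 17 for one standard deviation. Fix the number beforehand, ideally as an independent cohort, and aim for around ten oocytes each, processing young and old together. Allow a few spare old mice, as their yields are often poor.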